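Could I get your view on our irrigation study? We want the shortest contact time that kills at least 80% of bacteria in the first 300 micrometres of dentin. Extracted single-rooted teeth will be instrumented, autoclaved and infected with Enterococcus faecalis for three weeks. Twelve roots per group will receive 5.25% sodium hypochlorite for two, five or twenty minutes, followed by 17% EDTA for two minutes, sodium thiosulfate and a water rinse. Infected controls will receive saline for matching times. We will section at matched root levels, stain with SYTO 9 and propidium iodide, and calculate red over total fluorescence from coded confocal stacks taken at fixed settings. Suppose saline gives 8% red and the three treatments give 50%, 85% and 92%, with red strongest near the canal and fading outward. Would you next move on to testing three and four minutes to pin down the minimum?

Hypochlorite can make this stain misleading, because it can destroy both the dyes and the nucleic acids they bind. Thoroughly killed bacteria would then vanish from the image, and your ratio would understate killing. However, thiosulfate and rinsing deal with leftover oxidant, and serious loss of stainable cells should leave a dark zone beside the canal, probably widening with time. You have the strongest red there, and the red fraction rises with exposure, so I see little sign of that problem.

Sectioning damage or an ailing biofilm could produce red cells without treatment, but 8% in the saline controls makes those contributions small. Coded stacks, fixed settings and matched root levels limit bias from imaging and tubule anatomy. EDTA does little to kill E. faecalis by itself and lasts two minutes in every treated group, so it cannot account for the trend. The trend need not come entirely from bacteria, however. It has been found experimentally with this stain that dentin exposed to hypochlorite, especially with EDTA afterward, can fluoresce red with no bacteria present. The eroded matrix probably retains dye, and thiosulfate cannot undo that damage. This background is strongest beside the canal and fades outward, just as killing would. The evidence is limited and mostly qualitative, so I cannot say how much it contributes in your roots.

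Your saline controls cannot tell us either, because their dentin was never eroded. With 85% only five points above your target, even a modest background could mean that five minutes actually fails, and you would be searching the wrong interval.

I would hold off on three and four minutes. First put uninfected roots through each complete sequence, then stain and image them at the same settings, depths and root levels. If they stay essentially dark, go on to the finer timings. If they turn red and you cannot separate that signal from bacteria inside the tubules at high magnification, treat the percentages as confounded and find the contact time by culturing dentin from the first 300 micrometres.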